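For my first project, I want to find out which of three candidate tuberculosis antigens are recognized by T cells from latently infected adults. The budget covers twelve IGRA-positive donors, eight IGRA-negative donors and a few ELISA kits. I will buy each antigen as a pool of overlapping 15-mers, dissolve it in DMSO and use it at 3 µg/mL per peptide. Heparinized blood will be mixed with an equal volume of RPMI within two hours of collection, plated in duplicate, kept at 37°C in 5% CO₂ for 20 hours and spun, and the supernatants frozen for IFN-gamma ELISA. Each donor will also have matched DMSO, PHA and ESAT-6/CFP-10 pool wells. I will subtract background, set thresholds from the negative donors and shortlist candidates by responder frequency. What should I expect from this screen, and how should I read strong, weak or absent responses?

If a donor has circulating effector T cells against one of my antigens, they need to survive handling, meet their epitope and release measurable IFN-gamma overnight. Blood plated within two hours should keep them healthy, and overlapping 15-mers need little processing and cover varied HLA types. Twofold dilution and 20 hours are close to the conditions that identified these donors as IGRA-positive, so I see little reason to pay for cell isolation or longer culture.

DMSO could suppress responses if a large pool needs a lot of solvent, but ordinary concentrated stocks should keep it tolerable. General unresponsiveness would show in the PHA wells, and ESAT-6/CFP-10 will tell me whether each sample can respond to peptides. Cross-reactivity from BCG or environmental mycobacteria is plausible, but should also appear in my negative donors. The 240 wells fit on about three ELISA plates with standards, so the budget works.

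I expect most positive donors to respond to ESAT-6/CFP-10, partly because they were selected for that, and the candidates to give smaller, patchier responses. Strong responses in several positive donors, with quiet negatives, would be good evidence of infection-associated recognition, though not of protection. Weak responses are provisional, because a threshold from eight people is rough, and I will trust them more if duplicates agree and they recur across donors. Similar responses in both groups would suggest cross-reactivity or a pool contaminant. Absence with working controls means no detectable overnight IFN-gamma response, leaving open rare memory cells or other cytokines. Even zero of twelve is compatible with recognition in roughly a fifth of infected people.

I will run the screen as designed and shortlist by responder frequency, treating candidates separated by only one or two donors as tied. That is enough resolution to decide which antigens deserve a larger study.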